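Faint antibody staining of a plant cell wall is easily read as a shortage of the target sugar. Yet some antibodies label poorly in the salty washes that suit others, probably because salt loosens their grip. The target may be plentiful.

Salt also intrudes in mass spectrometry. A disordered protein drawn together by oppositely charged regions opens out when buffer ions screen their attraction. In both cases, the supporting solution helps determine the measurement.

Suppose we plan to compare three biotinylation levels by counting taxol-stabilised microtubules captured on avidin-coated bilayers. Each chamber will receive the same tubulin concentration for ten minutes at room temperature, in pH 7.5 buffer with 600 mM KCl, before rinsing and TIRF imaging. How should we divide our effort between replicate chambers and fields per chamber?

Here too, abundant ions surround partners that must meet. Microtubules are negative and avidin is positive, like the protein's two regions, so screening could depress every count. Sparse capture, like faint staining, would then be blamed on too few binding sites, however many replicates agreed.

With actin, avidin gives dense layers within minutes at 50 mM KCl and almost none at 1 M, probably because filaments need attraction to reach the biotin pocket. For microtubules this remains a suspicion. First compare 50, 200 and 600 mM, each with a biotin-blocked control, since abundant binding needn't be specific. Choose a salt giving good coverage and a nearly empty control, or try neutravidin if none does. Then favour independent chambers, averaging a few fields within each.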